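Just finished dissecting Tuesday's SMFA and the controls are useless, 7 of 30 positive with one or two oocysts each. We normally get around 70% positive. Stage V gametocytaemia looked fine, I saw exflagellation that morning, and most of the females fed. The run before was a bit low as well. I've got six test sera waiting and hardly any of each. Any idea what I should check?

I'd suspect gametocyte infectivity first, and I'd hold the sera until a control-only feed works. Good stage V smears and some exflagellation don't establish that there are enough fertile males and females. With two low runs, start by asking what changed just before the first.

- The culture may have slipped because of a new serum or medium lot, older red cells or too many passages. Count exflagellation centres at about 15 minutes and compare with good runs. Go back to a proven serum pool, use red cells under a week old, and thaw an early-passage stock now, since it will take three to four weeks to be ready.
- The blood may be cooling and activating gametocytes before they are eaten. Measure the temperature inside the first and last feeders, aiming for 37 °C. Prewarm tubes, blood and centrifuge buckets, and feed within about 10 minutes of mixing.
- The serum in the meal may be inhibitory, for instance from a donor on antimalarials or doxycycline. Compare it with a lot that has worked.
- The mosquitoes or their holding conditions may have changed. Use females 3 to 7 days old, remove unfeds, and check the logs for 26 °C and about 80% humidity, especially on the first night.

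The quickest way to separate these is one feed crossing two independent cultures with current and proven serum, at your usual gametocytaemia (typically 0.15 to 0.3% stage V). Pooling day 14 and day 17 cultures helps cover differences in male and female maturity. At 20 to 24 hours, check five to ten blood meals per cup for ookinetes, ideally with anti-Pfs25 staining. Few ookinetes point to the culture, serum or handling, whereas plenty followed by few oocysts point to the mosquitoes or incubation. If everything fails, swap cultures or mosquitoes with another lab.

If counts stay low, also try keeping cups dark from three hours before feeding until about 18 hours after. This can raise infection in An. coluzzii fed in the afternoon, but may not in your setup, so include normally lit cups to check.

Meanwhile, freeze the sera in single-use aliquots, and commit them after two feeds back near 70%.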